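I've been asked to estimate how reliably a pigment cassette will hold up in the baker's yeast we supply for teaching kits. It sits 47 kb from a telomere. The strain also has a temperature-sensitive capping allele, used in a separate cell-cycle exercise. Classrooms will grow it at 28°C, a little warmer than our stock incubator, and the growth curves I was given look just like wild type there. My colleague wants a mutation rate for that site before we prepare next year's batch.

My first impulse is to quote the wild-type rate, but those curves only describe the ordinary cell. A few cells could be resecting 70 kb or more, straight through the cassette. The fold increase is roughly 1 + p(h − 1), for exposed fraction p of surviving divisions and relative mutability h. If I imagine 2% exposure and 150-fold mutability, I get four times the mutations with hardly any growth penalty.

Fourfold is also the sensible starting guess near 50 kb, between about sevenfold at 30 kb and twofold at 70 kb. By 90 kb or so, I'd expect nothing extra. That pattern rests on one allele and one arm, so I need my own measurement.

I'll look for Ddc1 foci at 28°C first. Then I'll knock out native CAN1 and put it at 30, 47, 70 and 105 kb, in both our strain and a normally capped relative. I'll use pigment-free versions with ADE2 alongside. Wherever the arm tip is dispensable, low adenine will then let me tell red arm losses from white mutants.

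Stocks and canavanine plates go at 23°C, with only the test cultures at 28°C. I need a dozen cultures each, and more at 70 kb, where the difference should be small. From mutant frequency f and final cell count N, I'll solve μ = f/ln(Nμ) and compare median rates with 95% confidence intervals.

How will I know single strands are responsible? Removing REV3 should cancel the increase. About 45 J/m² of UV should give linked double mutants specifically in our strain, with changes at pyrimidines on the strand left behind.

I should scan the cassette and its surroundings for inverted repeats too. Two opposed 300 bp terminators could fold back, even 30 kb apart.

None of this gives me typical tract length, only how far resection gets in survivors. That is enough to decide whether to move the cassette inward or ask classrooms to grow it at 23°C.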